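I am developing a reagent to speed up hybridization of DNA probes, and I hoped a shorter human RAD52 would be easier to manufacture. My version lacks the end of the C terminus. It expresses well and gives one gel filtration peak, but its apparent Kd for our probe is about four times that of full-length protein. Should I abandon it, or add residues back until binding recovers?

Hold off on cloning, because you may already have good protein within that stock. RAD52 can assemble into open and closed rings, which can share a gel filtration peak and match by SDS-PAGE, intact mass and CD. Trimming the C terminus can enrich closed rings, which may bind about ten times more weakly and get no help from RPA.

For independent forms and trace DNA, 1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed), where f is the open fraction. A fall in f could therefore explain your whole gap. Labs do not all see both forms, so test this on your own stocks.

Load each protein on a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, and elute from 0.2 to 0.6 M NaCl. Expect open rings first, but verify the peaks with electron microscopy class averages. Then remeasure probe binding with the two open pools at equal ring concentrations, counting ten subunits per ring.

If the affinities now agree, judge the short construct by its open-ring yield and stability in storage. If the gap remains, restoring residues is worth trying.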